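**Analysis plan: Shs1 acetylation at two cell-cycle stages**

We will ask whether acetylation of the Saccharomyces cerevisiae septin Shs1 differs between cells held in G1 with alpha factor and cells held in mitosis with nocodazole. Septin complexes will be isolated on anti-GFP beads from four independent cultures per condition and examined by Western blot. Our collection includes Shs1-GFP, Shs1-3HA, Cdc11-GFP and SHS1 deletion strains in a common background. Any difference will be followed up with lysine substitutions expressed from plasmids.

**Choice of strain.** All primary measurements will use untagged Shs1 recovered through Cdc11-GFP, and this preparation takes priority if material is limited. Capturing Shs1-GFP would be more direct, but that fusion loses much of its detectable acetylation and could make both stages appear negative. Shs1-3HA is not a safe substitute, since it also appears to lose signal despite largely normal cell shape. The Shs1 tail may support acetylation elsewhere in the protein, so distance between tag and site offers no assurance.

**Purification.** Native complexes will be washed in 300 mM sodium acetate with 0.5% NP-40. Every eluate will be apportioned between silver staining and blotting on 7.5% gels. We will inspect the stain for good Shs1 recovery and for separation from both Cdc3 and the bait.

**Band assignment.** The band scored as Shs1 must be missing from a Cdc11-GFP preparation made from cells deleted for SHS1.

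**Endpoint.** Within the linear range of detection, we will calculate R = acetyl-lysine signal at the Shs1 band / amount of Shs1 recovered. We will report mitotic R relative to G1 R, with its variation among replicates. Two independent antibodies will be analyzed separately because their site preferences differ. An empty Cdc11-GFP position will not count as evidence that Cdc11 is unacetylated.

**Follow-up.** Plasmid-borne alleles will also be untagged, unless a tagged wild-type construct first matches native Shs1 in R. Lysines identified by mass spectrometry will be treated as candidates only, as they need not be the ones that the antibodies detect.

**Limitations.** The tag effect is supported by unquantified blots, its mechanism is unknown, and poorer recovery could contribute in the case of HA. N-terminal fusions have not been assessed. Tagging Cdc11 might itself influence the result, which we will check with an antibody against native Shs1 if one is available.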